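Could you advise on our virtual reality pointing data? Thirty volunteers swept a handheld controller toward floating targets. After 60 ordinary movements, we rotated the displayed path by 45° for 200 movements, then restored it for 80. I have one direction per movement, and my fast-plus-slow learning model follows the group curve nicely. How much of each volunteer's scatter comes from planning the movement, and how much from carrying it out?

Let planning noise change as they learn. The fast state appears to get noisier as it grows. Holding its noise constant can make execution variance roughly half again too large and fast planning variance several times too small, while still matching your group curve.

Give the slow state planning variance s² and the fast state s² + κ²x_f², where x_f is its current value. Keep execution variance σ² constant. Fit each volunteer by Kalman-filter maximum likelihood, letting execution noise enter both the measured direction and the next correction. Approximate x_f² by its predicted mean squared plus its variance.

Also fit two rivals with κ = 0, one with constant execution variance and one with σ² + λ²(previous error)². AIC may barely separate them, so subtract each person's noise-free trajectory and compute residual variance and lag-one autocovariance in 21-trial windows. Compare group averages with identically processed simulations. After rotation onset, planning noise raises autocovariance because it persists, whereas execution noise lowers it by provoking opposite corrections.

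The evidence for scaling is modest, so let this check decide for your headset.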